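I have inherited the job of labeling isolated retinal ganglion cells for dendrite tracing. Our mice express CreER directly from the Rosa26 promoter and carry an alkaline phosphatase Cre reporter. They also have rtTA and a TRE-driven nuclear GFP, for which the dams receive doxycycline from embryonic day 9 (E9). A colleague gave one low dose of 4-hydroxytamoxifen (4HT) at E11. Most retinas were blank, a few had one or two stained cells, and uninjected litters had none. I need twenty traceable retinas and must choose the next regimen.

Blank retinas after doxycycline at E9 make me stop and check the constructs. When CreER itself is transcribed from a Tet-responsive promoter, that promoter can lose inducibility while idle, probably through epigenetic silencing. With rtTA and TRE-CreER at Rosa26, I would need doxycycline from E2–E4, and extra 4HT would not rescue a late start.

Here, though, the Rosa26 promoter drives CreER directly. Doxycycline controls only the GFP, which plays no part in my tracing. The recombinase is made whatever the dams drink, so I have no reason to move the doxycycline. An occasional stained cell after a low dose simply suggests too little 4HT, and an ordinary titration is the right response.

1. I will set up timed matings, record plugs, and genotype the offspring so that I score only animals with both CreER and the reporter.
2. I will give one intraperitoneal injection at E11, using my colleague's dose and two or three higher doses within our approved range. Each dose will go to several dams, and I will watch for pregnancy loss.
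3. I will keep uninjected litters alongside them. Background looks negligible so far, but constitutive CreER can recombine without drug, particularly if we ever switch to a more sensitive reporter.
4. I will collect at one age, stain identically, and score each retina as blank, sparse (1–50 cells), or denser. I will also note whether neighboring arbors overlap.
5. I will choose the dose that gives the largest fraction of traceable retinas, which need not be the dose that labels the most cells.
6. I will collect at least N/p retinas across several litters, where N is my target and p is that usable fraction. If half prove usable, twenty traceable retinas will require at least forty.

The next job is to book the matings for the dose series.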